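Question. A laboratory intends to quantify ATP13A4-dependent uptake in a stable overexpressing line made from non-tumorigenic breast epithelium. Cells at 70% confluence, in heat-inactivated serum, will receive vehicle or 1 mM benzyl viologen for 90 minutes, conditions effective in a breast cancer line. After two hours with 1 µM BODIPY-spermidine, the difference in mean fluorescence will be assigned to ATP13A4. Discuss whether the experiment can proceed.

Model answer. The design treats inhibition in one kind of cell as proof that a drug inhibits a particular protein. But import involves more machinery than the transporter, and that machinery varies among cells. A drug aimed at any other part may lose its effect when the host changes.

Benzyl viologen possibly acts in this way, ahead of the pumping step. Although its target is uncertain, the outcome is known: it reduces native uptake in the cancer line and leaves uptake in these overexpressers unchanged. The calculated difference would be close to nothing, and a highly active transporter would be reported as inactive.

The experiment needs two amendments. First, block with the competing substrate methylglyoxal bis(guanylhydrazone), or MGBG, given at 10 µM for 30 minutes before the probe, and verify viability. Second, include parental cells and the catalytically dead D486N mutant, with and without drug, because MGBG is neither specific nor necessarily complete in its effect. Assign wild-type vehicle minus mutant vehicle to ATP13A4, and confirm that MGBG reduces this difference.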